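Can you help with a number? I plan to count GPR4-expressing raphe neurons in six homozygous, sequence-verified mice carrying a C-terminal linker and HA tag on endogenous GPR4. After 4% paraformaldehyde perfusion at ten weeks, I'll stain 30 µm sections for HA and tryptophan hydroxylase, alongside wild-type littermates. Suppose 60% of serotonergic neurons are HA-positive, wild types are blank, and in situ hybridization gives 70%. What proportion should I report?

HA immunostaining was established largely on cultured cells overexpressing tagged proteins. It relies on the epitope being abundant, accessible after fixation and attributable to a particular cell, and on the tag leaving the protein reasonably undisturbed. An endogenous receptor in brain sections needs checking against those assumptions.

The tag could interfere, because a GPCR's C-terminal tail helps govern trafficking and signalling, and sequence verification says nothing about either. To change this count, however, it would have to alter which neurons contain detectable receptor. A receptor that signals poorly or sits partly inside the cell still marks that cell as positive. Severe destabilization could hide neurons, but a small tag on a linker is usually tolerated, and finding protein in 60% against RNA in 70% argues against extensive loss.

Abundance is the next consideration, since endogenous GPCRs are often scarce and weakly expressing cells may fall below threshold. The figures suggest a modest effect at most: if the protein-positive cells lie within the RNA-positive population, about six in seven are detected. A gap of that size is unsurprising between assays with different thresholds, and transcript need not always yield detectable protein.

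Attribution also matters, because endothelial cells express GPR4. A capillary crossing a neuron in a 30 µm section could give real HA signal that blank wild types would not expose. Vessels are recognizably tubular, though, so ordinary scoring of somata in optical sections should leave few such errors.

The proportion to report is 60% of tryptophan hydroxylase-positive neurons with detectable GPR4-HA, giving the variation across the six mice and the raphe nuclei sampled. The blank wild types support specificity, and the 70% positive for Gpr4 mRNA should be reported separately as corroboration, without averaging or correction. A functional test of the tagged receptor would be needed only for claims about its signalling.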